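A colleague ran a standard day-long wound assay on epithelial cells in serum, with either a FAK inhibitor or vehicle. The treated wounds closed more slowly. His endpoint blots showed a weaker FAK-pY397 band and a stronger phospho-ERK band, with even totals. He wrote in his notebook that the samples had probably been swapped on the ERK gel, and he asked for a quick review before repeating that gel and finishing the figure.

The weaker pY397 band shows that FAK was inhibited, and a stronger ERK band is compatible with that. In Caco-2 cells, PF-573228 can lift phospho-ERK well above vehicle within an hour and hold it there a day later, even as FAK phosphorylation and movement decline. A pathway diagram gives no grounds for assuming a swap. Findings vary, however, and other systems show a fall or no change, so he must establish the direction in his cells.

Repeating one gel would leave the early response unknown. He should treat fresh cultures and lyse them at about one hour and at the endpoint, with vehicle alongside each time. For both kinases, he should divide the treated phospho/total ratio by the vehicle ratio and apply a two-sided test, choosing replicate numbers from pilot scatter. Opposite early and late responses would call for intermediate samples.

If the rise repeats, a dose series and an unrelated inhibitor or knockdown should precede any claim about feedback, since an off-target action could also produce it.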